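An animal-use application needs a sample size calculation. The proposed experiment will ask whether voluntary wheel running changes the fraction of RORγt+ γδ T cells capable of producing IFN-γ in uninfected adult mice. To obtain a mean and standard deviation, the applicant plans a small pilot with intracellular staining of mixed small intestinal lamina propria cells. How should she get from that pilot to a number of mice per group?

Question 1. Would routine stimulation supply suitable numbers?

No. These cells produce barely any IFN-γ in response to PMA/ionomycin or anti-CD3 alone, although they make it when IL-23 precedes PMA/ionomycin. Her mean and spread would describe a signal near background, and the resulting group size would have little bearing on capacity.

Question 2. How should she generate the pilot data?

She should prime each suspension for 3 hours with 40 ng/ml IL-23, then add 50 ng/ml PMA, 750 ng/ml ionomycin and monensin (GolgiStop, 1 μl/ml) for 3.5 hours. After staining, she counts all IFN-γ+ cells in the live RORγt+ γδ gate, including those positive for IL-17A. Using 20 ng/ml IL-12 instead would lower that count.

Question 3. What goes into the application?

For 80% power at a two-sided 5% level, she needs roughly 16s²/d² mice per group, where s is the standard deviation between mice and d is the smallest difference worth detecting. She should take s from the IL-23-primed pilot and specify identical priming for the running experiment.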